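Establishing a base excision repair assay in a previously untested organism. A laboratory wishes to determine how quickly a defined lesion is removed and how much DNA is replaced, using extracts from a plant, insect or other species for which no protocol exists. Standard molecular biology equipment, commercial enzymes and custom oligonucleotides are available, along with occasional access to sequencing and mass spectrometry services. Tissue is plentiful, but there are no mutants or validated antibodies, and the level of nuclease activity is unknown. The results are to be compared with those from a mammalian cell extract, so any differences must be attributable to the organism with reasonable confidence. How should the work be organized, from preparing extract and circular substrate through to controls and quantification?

Start with a single uracil in a closed plasmid, and establish that it survives the extract before measuring repair.

Prepare nuclear extracts cold from young tissue, using about 0.4 M salt and protease inhibitors, then dialyze and freeze aliquots. Add PVPP for plants or phenylthiourea for insects. Make three independent preparations, with mammalian extracts processed alongside.

Ligate a uracil oligo into a gapped plasmid so that repair restores a restriction site, and remove unsealed molecules with T5 exonuclease. Build an undamaged control identically. Ligated circles are relaxed, which can shorten patches in some extracts, so supercoil half with gyrase, confirm on a gel without ethidium, and test both forms in each extract.

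Try 100 ng DNA and 5 to 40 micrograms protein in 50 microliters containing HEPES at pH 7.8, 70 mM KCl, 5 mM magnesium, 1 mM DTT, 2 mM ATP with regeneration, and 20 micromolar dNTPs. Sample over 0 to 60 minutes. If the control degrades, add carrier DNA or fractionate the extract.

Measure lesion removal by loss of UDG plus APE1 sensitivity, and completed repair by restored cutting in closed circles. Map patches by labeled nucleotide incorporation into flanking restriction fragments, subtracting the undamaged control. Cover both sides, since replacement can also extend 5′ of the lesion. Mass spectrometry with heavy nucleotides gives finer resolution. Try a second downstream sequence too, as lower GC content can lengthen patches.

Include heated extract, the glycosylase inhibitor Ugi, and mixed extracts to reveal inhibitors. Compare initial rates using one substrate batch, at both a shared temperature and each organism's own, and trust differences that persist across preparations and protein concentrations. Report topology and sequence with each result.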